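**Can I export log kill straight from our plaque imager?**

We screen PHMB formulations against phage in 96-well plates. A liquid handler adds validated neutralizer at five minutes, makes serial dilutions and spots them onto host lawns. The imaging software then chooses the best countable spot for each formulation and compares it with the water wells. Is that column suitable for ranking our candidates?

**Best answer:** Choosing one countable spot is customary, but it treats every lost plaque as a dead phage. PHMB can bundle live phages so that many produce one plaque, an effect your neutralizer check never sees because its PHMB is already inactive.

Program several contact times and export every spot's count. Flag series that don't track the dilution factor, and titers that climb back by more than your water wells vary. When flags recur, suspect aggregation and give no kill figure. Label the rest "plaque reduction," because bundles that stay together raise no flags.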